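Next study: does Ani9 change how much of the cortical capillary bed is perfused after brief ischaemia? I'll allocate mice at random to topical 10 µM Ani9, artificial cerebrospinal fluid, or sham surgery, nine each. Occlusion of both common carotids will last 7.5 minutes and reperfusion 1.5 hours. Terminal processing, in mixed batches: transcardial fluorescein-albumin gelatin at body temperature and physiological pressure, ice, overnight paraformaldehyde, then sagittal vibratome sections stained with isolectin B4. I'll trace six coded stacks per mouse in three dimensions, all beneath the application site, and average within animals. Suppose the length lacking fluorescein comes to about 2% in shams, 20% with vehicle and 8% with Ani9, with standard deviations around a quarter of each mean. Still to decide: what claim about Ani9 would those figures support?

During occlusion, a capillary loses flow, and its pericytes accumulate calcium and contract. Over the next 1.5 hours it either reopens or stays narrowed, perhaps trapping blood cells. Warm gelatin then enters if a passage remains, sets on ice within minutes, and is fixed overnight. Later pericyte contraction cannot readily expel the set gel, so the label records patency at the time of perfusion.

A capillary open in life might nevertheless fail to fill because of early gelling, bubbles or terminal constriction. Shams undergo the same procedure and leave only 2% unfilled, far below the 20% with vehicle. Mixed batches also make it unlikely that poor perfusions would cluster in one arm.

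A narrowed capillary could also admit gelatin while excluding red cells, or lose a loose plug during perfusion. This could shift the absolute percentages, but physiological pressure limits forced reopening, and there is little reason to expect an artefact large enough to create the group difference.

Standard deviations of about 5 and 2 points with nine mice each give a 12-point difference, with a rough 95% confidence interval of 8 to 16. The figures support the claim that topical Ani9 reduces non-perfused capillary length beneath the application site at 1.5 hours of reperfusion, from 20% to 8%. That removes about two thirds of the excess over sham. They do not by themselves establish a pericyte-specific mechanism, normal flow rates or neuronal protection.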